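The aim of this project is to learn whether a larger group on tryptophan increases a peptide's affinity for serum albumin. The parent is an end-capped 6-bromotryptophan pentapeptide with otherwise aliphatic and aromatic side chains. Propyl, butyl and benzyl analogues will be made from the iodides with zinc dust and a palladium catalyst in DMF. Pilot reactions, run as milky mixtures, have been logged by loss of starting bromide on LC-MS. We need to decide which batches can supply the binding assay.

Batches will be judged by product formed, because loss of bromide also counts debromination, and contaminating debrominated peptide would distort the affinities. We will reintegrate the 220 nm traces for product, bromide and the species 78 Da below the bromine-79 parent.

The milky mixtures suggest poor solubility in DMF, which goes with stalling and bromine loss. Weak batches will therefore be remade in anhydrous 3:2 DMF/DMSO, after checking dissolution at working concentration. DMSO dissolves such peptides but works best as the minor component. The ratio has little testing behind it, so we will also try 3:1 on a small scale.

Under argon, we will combine acid-washed, dried zinc (4.4 equivalents), Pd(amphos)2Cl2 (10 mol%), solvent, iodide (four equivalents) and finally the degassed peptide solution. Sealed vials will be stirred vigorously at 40 °C for 24–48 hours.

The target is 80–90% product with under 10% debromination. Shortfalls will prompt checks of solubility and dryness before any extra reagent is added. Only analogues purified by reversed-phase HPLC and checked by NMR will enter the assay.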